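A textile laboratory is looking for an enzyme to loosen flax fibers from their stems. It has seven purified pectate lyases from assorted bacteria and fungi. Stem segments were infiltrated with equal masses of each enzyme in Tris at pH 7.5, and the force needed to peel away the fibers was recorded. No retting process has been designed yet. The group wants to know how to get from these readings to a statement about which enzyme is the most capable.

Consider what produces a reading. Before the response saturates, the drop in peeling force is roughly

D = k × c × t × f(pH) + B.

Here k is the enzyme's capability at its optimum, c is concentration, t is time, f is the fraction of peak activity retained, and B is loosening by buffer alone.

Matching c and t leaves k multiplied by f. A common pH does not cancel f, because each enzyme has its own curve. An enzyme twice as capable, working at a tenth of its peak, would look five times weaker than a rival at its optimum.

To isolate k, bring f near one. Measure each enzyme's cleavage of polygalacturonate at 235 nm across pH 3.8 to 10, dialyze it into phosphate-free buffer at its peak, and recheck activity. Repeat the infiltration with matched protein and calcium. B now varies between buffers, so measure it with each enzyme's own final dialysate. Then rank by (D − B)/(c × t), stating each pH.

This model is approximate, and the limited evidence concerns leaves. Check it by running pH 7.5 alongside, and compare again at whatever pH retting eventually requires.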